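**Obtaining sclerotia for microscopy**

A hasty reader would conclude that blocking splicing promotes stress granules, because the inhibitor madrasin dots human cells with similar-looking spots. Splicing inhibition actually suppresses true granules. Resting cells have almost none, so the loss is visible only after a stressor is applied.

Grey mould genes for detoxifying reactive oxygen can likewise seem unnecessary on detached tomato leaves, though mutants lacking them falter on attached leaves of other plants. Tomato possibly puts up less oxidative resistance. Both assays conceal something, the first by asking too little of the cells and the second perhaps for the same reason.

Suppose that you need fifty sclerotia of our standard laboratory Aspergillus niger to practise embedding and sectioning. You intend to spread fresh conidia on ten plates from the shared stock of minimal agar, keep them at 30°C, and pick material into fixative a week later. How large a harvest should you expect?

This plan expects a conditional response from cultures that only have to grow. Such cultures can display far less than they are capable of. Like granules in resting cells, sclerotia will be essentially absent, and you might decide that our strain cannot supply them.

It can supply plenty. The parallels only suggest changing the conditions, whereas the effective additive, Triton X-100, is an empirical finding with no known mechanism.

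1. Pour a separate batch of malt extract agar: 30 g malt extract, 5 g mycological peptone and 15 g agar per litre.
2. Include 10 mL Triton X-100 per litre (1% v/v). Adding it to minimal or complete medium does not work.
3. Spread 25–100 conidia per 9 cm plate.
4. Incubate for six days at 30°C, then pick sclerotia from the colony margins under a stereomicroscope.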